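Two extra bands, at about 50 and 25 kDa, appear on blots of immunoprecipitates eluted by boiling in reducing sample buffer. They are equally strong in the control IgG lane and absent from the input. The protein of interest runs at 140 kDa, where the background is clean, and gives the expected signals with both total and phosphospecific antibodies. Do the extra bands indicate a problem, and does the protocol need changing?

No, nothing is wrong, and the protocol can stay as it is. Those are the heavy (50 kDa) and light (25 kDa) chains of the IP antibody, released by boiling in reducing buffer and detected by your secondary. That is why they are equally strong in the IgG control and absent from the input. Neither interferes with your protein at 140 kDa.

If you later probe for a partner near 50 kDa, use a light chain specific secondary. For one near 25 kDa, use an Fc specific secondary.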